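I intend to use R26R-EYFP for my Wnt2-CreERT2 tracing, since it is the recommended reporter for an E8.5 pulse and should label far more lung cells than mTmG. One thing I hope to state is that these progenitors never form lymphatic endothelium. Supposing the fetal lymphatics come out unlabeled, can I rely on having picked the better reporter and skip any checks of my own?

I can rely on the choice itself. For this driver and stage, EYFP's advantage in lung is usually greater than tenfold, and I need not reestablish that before using it to describe the fates I see.

My word "never" is different, because it rests on absent label. EYFP may still leave descendants unmarked, and my sections could miss a few marked ones. That claim needs work of my own.

I will start with confocal stacks through 150 μm slices stained for a lymphatic marker. Convincing labeled cells, with clean uninduced controls, would answer the question. If I find none, I will put the driver over EYFP/mTmG mates, so that siblings carry one reporter each. I need two or three pulsed litters and one without tamoxifen for leak. Flow cytometry with separate YFP and GFP filters will give me totals, and matched imaging will give me lymphatic counts.

Finding nothing with either reporter would strengthen exclusion without proving it. I will go ahead with EYFP, budget for the extra cross, and replace "never" with "not detected" in my outline.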